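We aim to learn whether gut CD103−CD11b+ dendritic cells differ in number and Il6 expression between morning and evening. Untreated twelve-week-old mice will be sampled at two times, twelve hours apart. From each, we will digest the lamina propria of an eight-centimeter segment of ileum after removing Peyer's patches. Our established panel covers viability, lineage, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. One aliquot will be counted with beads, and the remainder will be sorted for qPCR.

**Suitability of the panel**

The tissue determines whether this panel is enough. In mouse colon, macrophages lacking CD64 enter the CD103−CD11b+ dendritic cell (DC) gate, raising counts and contributing abundant Il6. They share CD14 with a true DC subset, so colonic work needs CD14 and CD26 together to resolve them. This study uses ileum from untreated adults. Both CD14+ subsets are essentially missing from the small intestine at steady state, so the established panel is adequate and will be used unchanged.

**Procedure**

1. We will take the same ileal segment from every mouse and keep digestion time, staining and instrument settings constant between sessions.
2. We will identify live single cells that are lineage-negative, CD45+ and MHCII+.
3. We will remove monocytes and macrophages by excluding Ly6C+ and CD64+ events.
4. We will gate CD11c+CD24+ cells and then the CD103−CD11b+ population, using fluorescence-minus-one controls to place boundaries.
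5. We will calculate recovered DCs as DC events divided by bead events, multiplied by the number of beads added, and divided by the fraction of the digest in the counting aliquot.
6. We will sort the whole CD103−CD11b+ gate as one population, check purity on a small portion, and lyse the rest for RNA.
7. We will measure Il6 in technical replicates and calculate ΔCt as its mean Ct minus the mean Ct of reference genes that are stable across the day.

**Statistics and interpretation**

Each animal will provide one count and one ΔCt value. Both sampling times will be represented in every experimental batch. We will compare log counts and ΔCt values between times, including batch in the model, and present effect sizes with confidence intervals. Samples that fail preset viability or RNA quality criteria will be excluded before group labels are revealed.

The results will be described as the number and Il6 expression of ileal CD103−CD11b+ DCs, without any deduction for macrophage content.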